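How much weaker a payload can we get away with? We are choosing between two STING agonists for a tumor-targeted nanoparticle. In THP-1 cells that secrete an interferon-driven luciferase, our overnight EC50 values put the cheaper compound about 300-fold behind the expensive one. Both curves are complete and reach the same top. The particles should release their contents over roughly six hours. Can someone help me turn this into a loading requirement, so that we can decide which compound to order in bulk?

Remeasure that 300-fold gap at several readout times before basing a purchase on it. Secreted luciferase accumulates, and a slow agonist can keep gaining apparent potency after a fast one has settled. The gap can move tenfold or more within a day, however good the curves look.

Run matched full curves at 8 and 24 hours, plus 6 hours if the signal defines both plateaus. Leave room in the dilutions for a 100-fold shift. At each time, calculate R = EC50(cheap)/EC50(expensive). Across independent experiments, test whether log[R(late)/R(early)] differs from zero. If it does, add times to see whether R levels off.

Also compare onset by following phospho-STING, normalized to a loading control, over the first several hours. Give each compound at its own EC80, noting which readout time defined it.

If R holds steady, use it for that window. Otherwise, calculate the loading with each time-labeled ratio and see whether your choice changes. Free compound in medium only approximates particle delivery, so confirm with a small formulated batch before ordering.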